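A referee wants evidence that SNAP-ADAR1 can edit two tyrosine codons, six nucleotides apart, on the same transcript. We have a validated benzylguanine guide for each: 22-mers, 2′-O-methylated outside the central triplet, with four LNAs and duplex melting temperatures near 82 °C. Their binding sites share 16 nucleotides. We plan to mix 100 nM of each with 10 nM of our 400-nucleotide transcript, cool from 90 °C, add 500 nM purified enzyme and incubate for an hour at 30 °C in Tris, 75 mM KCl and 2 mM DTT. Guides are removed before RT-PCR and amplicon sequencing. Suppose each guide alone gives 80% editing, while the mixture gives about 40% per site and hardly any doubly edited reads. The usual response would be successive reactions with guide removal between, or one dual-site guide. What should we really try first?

Let's first ask what the mixture tells us. Each guide works alone, so both sites are editable. Enzyme shortage is unlikely, because 500 nM exceeds the combined 200 nM of guide. With 16 shared nucleotides, however, the guides cannot both bind fully to one transcript. If each captures half the molecules and edits 80% of those, we get 40% per site and almost no double edits, just as supposed.

Tight binding gives us high occupancy, but it also keeps the first guide in place after its job is done. With melting temperatures near 82 °C and a reaction at 30 °C, we appear to be well into that regime. The six unshared nucleotides could give the other guide a foothold for displacement, but it is already present in excess, and the missing double edits suggest little productive exchange. More time or more guide is therefore a poor bet.

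Could we loosen the binding? Shorter guides or fewer LNAs might permit exchange, but could sacrifice editing and would need fresh validation. Warming enough to release the present guides would probably inactivate the enzyme. We could melt, reanneal and add fresh enzyme, but only about half the transcripts would switch guides, giving roughly 32% double editing after two rounds. A dual-site guide avoids competition, yet it is a new reagent whose geometry may not suit both sites.

Successive reactions let us choose the guide each time, and we already have a removal step. The first edit will lie under the second guide, probably turning an A:U pair into an I:U wobble, but that should barely trouble such a stable duplex. If each round retains its 80% efficiency, we would expect about 64% doubly edited reads. The referee asked for two edits on one transcript, which does not require simultaneous editing.

So we should try successive reactions first: edit with one guide, remove it, anneal the other and add fresh enzyme. We should make that removal denaturing, since any first guide left bound could block the second. I am confident that we will see clear double editing, though less sure of the exact yield.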